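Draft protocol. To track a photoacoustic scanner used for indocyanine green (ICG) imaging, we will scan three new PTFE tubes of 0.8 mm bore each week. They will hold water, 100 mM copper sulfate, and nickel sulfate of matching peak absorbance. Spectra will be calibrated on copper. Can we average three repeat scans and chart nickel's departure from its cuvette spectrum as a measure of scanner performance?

Comments. Narrow tubes expose a solution to a great deal of wall, which can distort a spectrum if the absorber sticks and changes there. Aqueous ICG adsorbs to PTFE and apparently aggregates, giving a ring and a redshift of roughly 20 nm that could pass for instrument error.

That requires an absorber that collects on the plastic. Although this scanner is used for ICG, these tubes never contain any. The sulfates are stable standards whose hydrated metal ions stay in solution, so the analysis can go ahead.

1. Scan the tubes together three times under comparable illumination.
2. Segment each whole tube, subtract background and average the repeats.
3. Calibrate on copper and chart nickel's departure from its cuvette curve each week.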